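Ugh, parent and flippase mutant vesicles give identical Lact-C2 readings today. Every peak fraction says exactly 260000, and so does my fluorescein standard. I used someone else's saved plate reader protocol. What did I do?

You almost certainly saturated the detector. An identical 260000 from both samples and standard is the reader's ceiling, probably because the saved protocol has a fixed gain set for dimmer samples. Those values can't be rescued, but you can reread the plate if it has been kept cool and dark.

- Save your own copy of the protocol, and check that the wavelengths and optics suit your fluorophore.
- Adjust the gain so the brightest well reads about 70 to 80% of maximum, then keep it fixed for both strains.
- Include a buffer blank and a twofold dilution of a peak fraction, which should give half the signal after blank subtraction.

If it still saturates at low gain, dilute all the samples equally.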